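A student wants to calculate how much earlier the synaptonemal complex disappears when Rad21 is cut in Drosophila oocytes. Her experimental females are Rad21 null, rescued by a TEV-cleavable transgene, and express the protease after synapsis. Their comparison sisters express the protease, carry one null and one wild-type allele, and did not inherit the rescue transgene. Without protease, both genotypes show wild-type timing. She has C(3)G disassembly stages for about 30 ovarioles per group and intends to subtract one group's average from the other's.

The calculation follows from what each oocyte builds with and later loses. Let S be the normal disassembly stage, f the fraction of incorporated Rad21 that is destroyed, and d(f) the resulting advance, with d(0) = 0. A group's expected score is S − d(f).

With complete cleavage, experimental females score S − d(1). Subtracting this from the sisters' score gives:

Measured advance = d(1) − d(f), where f belongs to the sisters.

The subtraction falls short when the sisters make both cleavable and wild-type protein. They then lose subunits already in place, and d(f) can be around half of d(1), even for a haplosufficient gene. Evidence for that varies between laboratories, so anyone using such animals should check them against uninduced siblings.

These sisters, however, have no rescue transgene. All their Rad21 is uncleavable, so f = 0 and the measured advance is d(1). The normal timing without protease supports using the same S for both genotypes.

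She should subtract as intended and compare the two sets of scores with a Mann-Whitney test.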